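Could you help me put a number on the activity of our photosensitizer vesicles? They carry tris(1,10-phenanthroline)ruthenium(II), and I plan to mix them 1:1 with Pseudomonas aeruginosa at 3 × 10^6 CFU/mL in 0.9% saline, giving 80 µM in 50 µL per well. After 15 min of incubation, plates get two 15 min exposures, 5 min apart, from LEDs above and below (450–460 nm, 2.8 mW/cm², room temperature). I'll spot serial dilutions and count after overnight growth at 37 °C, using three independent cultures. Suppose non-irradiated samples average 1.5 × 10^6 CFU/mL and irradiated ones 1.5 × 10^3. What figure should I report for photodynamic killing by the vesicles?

If your figure turned out wrong despite healthy dark controls, the first place I'd look is the illumination, since those controls cannot reveal killing by light alone. Pseudomonas has pigments that absorb blue light, but your dose is 2.8 mW/cm² for 1,800 seconds, or about 5 J/cm² (10 if that irradiance is per panel). Killing several logs at 450–460 nm generally takes roughly a hundred J/cm² or more. Heating is similarly implausible, since this irradiance might warm the wells a few degrees, far short of lethal temperatures. A light-only well would document this, but I'd expect little loss.

The other hidden step is plating. Your survivors will be counted from nearly undiluted spots, about 15 colonies per 10 µL, which carry more photosensitizer than the diluted spots used for the dark count. Continued killing on the agar could therefore inflate the effect. However, the material is diluted as it spreads into the agar and has little light to work with in an incubator. Plate in dim light and check that the undiluted dark spots grow normally.

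Neither effect is likely to account for much of a thousandfold drop. Report a 3.0 log10 reduction, or 99.9% killing, relative to non-irradiated samples, at 80 µM and about 5 J/cm² of 450–460 nm light, stating whether the irradiance is per panel or combined. Your dark count also matches the 1.5 × 10^6 CFU/mL expected after mixing, so there is no apparent dark toxicity.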